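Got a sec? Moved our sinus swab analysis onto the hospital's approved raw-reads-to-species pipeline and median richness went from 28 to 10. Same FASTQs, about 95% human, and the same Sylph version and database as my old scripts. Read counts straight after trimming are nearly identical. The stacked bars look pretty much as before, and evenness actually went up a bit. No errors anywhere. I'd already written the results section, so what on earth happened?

Most likely the hospital pipeline removes human reads more strictly. In host-rich swabs, Bowtie2 with --very-sensitive-local and mates unpaired can cut Sylph richness this much. Losing the rare tail barely changes stacked bars and can raise evenness. An abundance filter could look similar, though.

Take one badly affected sample and compare host removal settings, Sylph's input read count, its raw output and the final table between workflows.

- If fewer reads go in, swap in your old host removal step and see whether richness returns. Otherwise, look for subsampling or deduplication. Identical counts across samples suggest a cap. At 95% human, a million total reads leaves only about 50,000 microbial ones, so ask to have any cap lifted.
- If the raw outputs match, it's a reporting filter. Look for a sharp abundance floor, such as 0.1% or 1%, or a prevalence filter or contaminant list, and ask for the unfiltered table.
- If inputs match but raw outputs differ, compare the Sylph commands, particularly -c, --min-number-kmers and the ANI threshold, and align them.

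If intermediates aren't available, try those Bowtie2 settings in your old scripts. Separately, apply the hospital table's lowest reported abundance as a cutoff to your old results and see whether the same species survive.

Neither count is automatically right. Local alignment accepts short matches, so it may discard real bacterial reads or clear human reads behind false calls. For key lost species, align discarded reads to both genomes. Full-length matches across the bacterial genome suggest real loss, while better human matches suggest an artefact.

Your conclusions about dominant taxa probably stand. Before keeping the richness claims, check the lost species against your blanks, since sinus swabs are prone to reagent contamination. Then rerun the comparisons both ways, state the host removal settings and any threshold, and report one as a sensitivity analysis.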